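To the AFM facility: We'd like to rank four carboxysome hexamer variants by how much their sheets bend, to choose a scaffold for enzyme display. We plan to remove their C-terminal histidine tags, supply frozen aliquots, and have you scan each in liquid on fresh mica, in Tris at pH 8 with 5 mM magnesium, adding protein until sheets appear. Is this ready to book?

Your ranking requires the sheets to be free to bend, yet your mounting holds them face down on a rigid plane. Soft objects of different shapes can all look alike once they cling to the same surface. Untagged hexamers may not adsorb unaided, and forcing them down with magnesium and extra protein can give flat sheets, probably because adhesion overcomes their bending. You could get a four-way tie and discard your best scaffold.

Please send the variants with tags and linkers intact. The positively charged tag probably acts as a short leash to the negative mica, leaving the sheet room to curve. Use the same linker on all four.

We would replace your buffer with MES or phosphate at pH 6.5, without magnesium, since histidine tags bind much better below pH 7 and these buffers support extended curved assemblies. We'll deposit 50–100 ng, allow up to an hour, and profile islands surrounded by bare mica. If a variant won't bind, we'll try pH 6.0 or a little more protein before considering magnesium.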